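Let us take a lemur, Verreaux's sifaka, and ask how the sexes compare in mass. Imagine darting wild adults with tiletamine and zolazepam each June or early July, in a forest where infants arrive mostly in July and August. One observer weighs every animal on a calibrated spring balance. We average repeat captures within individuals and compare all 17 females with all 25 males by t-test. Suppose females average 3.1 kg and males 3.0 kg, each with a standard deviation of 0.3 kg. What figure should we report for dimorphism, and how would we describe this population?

The observed difference is 0.1 kg, with a standard error of 0.3 × √(1/17 + 1/25), or 0.094 kg. This gives t = 1.06 on 40 degrees of freedom, p ≈ 0.30, and a 95% confidence interval of about −0.09 to +0.29 kg. The question is whether anything else on the balance could change that reading.

The dart is removed before weighing, and the tiletamine, zolazepam and diluent add roughly a gram or less. Sedation can cause drooling, urination or defecation, perhaps removing a few tens of grams, but should do so similarly in both sexes. A bag or sling adds mass and can pick up moisture, which routine taring handles. One observer using one calibrated balance gives both sexes the same reading error. None of these is likely to create or conceal a meaningful difference.

Capture timing does act on one sex, because many females will be pregnant. However, a newborn sifaka weighs only around 100 g, the fetuses are generally still weeks from term, and not every female conceives. Including placenta and fluid, a rough average contribution is 50 to 150 g, which averaging repeat captures would not remove. That could account for the small female excess, but subtracting it leaves the sexes within about 2% of each other. It would take nearly 300 g per female to conceal a statistically detectable male advantage, which is unlikely. Pregnancy therefore matters for the second decimal place of the ratio, while leaving the biological description intact.

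The figure to report is a female-to-male mass ratio of 1.03, with an approximate 95% interval of 0.97 to 1.10, noting that these are June to early July masses uncorrected for pregnancy. The population is best described as essentially monomorphic in body mass, with no evidence that either sex is heavier.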